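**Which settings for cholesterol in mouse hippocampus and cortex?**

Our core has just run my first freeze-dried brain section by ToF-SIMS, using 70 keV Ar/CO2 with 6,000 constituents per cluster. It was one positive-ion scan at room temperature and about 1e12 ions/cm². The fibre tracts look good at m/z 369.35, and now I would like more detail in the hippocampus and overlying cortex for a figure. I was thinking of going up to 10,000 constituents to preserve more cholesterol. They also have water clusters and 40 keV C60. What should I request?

**Accepted answer**

Request water clusters. Making the Ar/CO2 clusters bigger will probably cost you signal.

Your present beam carries about 0.3 eV/u. At 10,000 constituents it would carry about 0.17 eV/u, below the roughly 0.2 eV/u where yields drop away. Preserving cholesterol only helps if you also get it off the surface as an ion. In fact, for a single scan of dried brain, 40 keV C60 gives more m/z 369 than your beam despite fragmenting more. Greater sputtering is a plausible reason, though it is unproven.

I would still try water ahead of C60, because your targets are grey matter. Ar/CO2 can nearly lose those regions, and labs' experience with C60 ranges from the strongest tissue signal to almost nothing in grey matter. Water assists ionisation and brings them out clearly.

Give the operator the size rule, n = beam energy / (target energy per mass × mean constituent mass). At 70,000 eV, 0.20 eV/u and 18 u, that means around 20,000 waters. For Ar/CO2, 0.35 eV/u would mean around 5,000 constituents, but do not expect that tuning to catch C60.

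Next, sacrifice a spare section. Run the candidate beams at an identical dose on untouched tissue, with about five cortical and five callosal areas apiece. Work out counts / (dose × area), average by region, and let the cortex guide your choice. The rankings rest on limited work with one instrument model, so you need your own numbers.

In the final image, cholesterol should be visible everywhere in the tissue. If you chose another beam and the hippocampus is black, repeat with water. Water also appears less prone to matrix effects, but check your callosum-to-cortex ratio against independent concentration measurements before your caption says anything about abundance.

Reconsider the beam if the experiment changes. Water wins in negative mode and on pure films, and C60's edge over Ar/CO2 may not survive high doses.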